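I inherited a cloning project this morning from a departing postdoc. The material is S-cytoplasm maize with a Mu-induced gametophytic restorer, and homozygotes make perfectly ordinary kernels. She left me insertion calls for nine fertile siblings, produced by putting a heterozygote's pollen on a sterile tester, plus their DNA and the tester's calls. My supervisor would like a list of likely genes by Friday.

My first impulse is to keep rows with nine ticks. But what does fertility actually tell me? It says that each plant received some restorer. Many genes can mutate to give one, and a newly restored grain functions while its unrestored neighbors abort. I could easily have a sibling that never received our allele.

I have no firm rate, so I will try 4%. Then 1 − 0.96^9 gives roughly a 30% chance of deleting the answer. Accepting eight of nine keeps it about 95% of the time, while an unlinked heterozygous paternal insertion passes with probability 10/512, about 2%. I can afford that.

Friday's list will therefore include both the eights and the nines. I will check the gaps by PCR, then genotype more siblings to see whether 4% is reasonable.

Any true noncarrier needs testing for a new restorer. Kernel counts cannot help because this mutant has no seed phenotype, so I would have to map that plant's restorer. If it lies elsewhere, the plant is no argument against my candidate.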